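Standard high-glucose medium contains 4.5 grams of sugar per litre. Human cells grown in it can show almost no disulfide-linked complexes of the protein p53 after peroxide treatment, probably because glucose fuels their removal. Moving the cells into buffer for the exposure does not restore the signal. In general, changing the surroundings at test time does not reset what has been living in them.

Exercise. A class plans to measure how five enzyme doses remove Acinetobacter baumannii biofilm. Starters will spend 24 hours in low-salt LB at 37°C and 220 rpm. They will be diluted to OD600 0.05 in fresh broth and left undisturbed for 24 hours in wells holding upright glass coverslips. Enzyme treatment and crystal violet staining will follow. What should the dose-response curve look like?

Solution. The cells are raised under one condition and tested under another, so their earlier state may come with them. The moving starter matches the sugary medium, and the still well matches the buffer, a change that comes too late to erase the past. The two cases share this pattern, without implying a common chemistry.

Expect a curve that starts low and has little distance to fall. Some biofilm should form, but differences between doses may sink into replicate scatter, making a useful enzyme seem unimpressive.

The fact you need, which analogy cannot supply, is that static A. baumannii starters give much more biofilm on glass at 24 hours than shaken ones at the same OD. Leave the starter unshaken at 37°C for about 24 hours, then mix, measure and dilute promptly. At OD600 1.0, for example, make 1.5 mL up to 30 mL. Use that suspension for every dose and the untreated control, and check that scatter is small beside the reduction you hope to detect.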